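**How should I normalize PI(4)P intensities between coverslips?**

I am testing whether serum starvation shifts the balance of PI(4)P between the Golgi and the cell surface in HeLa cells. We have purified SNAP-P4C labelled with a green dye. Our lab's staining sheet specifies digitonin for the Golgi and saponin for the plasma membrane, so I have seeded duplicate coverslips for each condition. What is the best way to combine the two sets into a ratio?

Take both numbers from the same cell. Your sheet describes a workaround for PI(4)P antibodies, which largely miss one pool with either detergent. Recombinant P4C labels the surface, Golgi and endosomes together under the conditions below. No normalization could recover the pairing you would lose by using separate coverslips.

The reason the reagents differ is unknown, so follow the whole recipe initially.

1. Prewarm PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde to 37°C. Add it and leave the cells for 20 minutes at room temperature.
2. Rinse twice, then quench for 20 minutes with 50 mM ammonium chloride in PBS.
3. Transfer to ice and wash with cold 10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2.
4. Add the same buffer containing 5% BSA, 0.5% saponin and 500 nM probe. Keep on ice for 45–60 minutes to block, permeabilize and stain together.
5. Wash three times with cold buffer.
6. Post-fix with 2% paraformaldehyde for 10 minutes on ice, followed by 10 minutes at room temperature.
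7. Quench, rinse and mount.

Include markers for all three compartments and use them to draw masks. For every cell, calculate:

Index = (mean Golgi intensity − background) / (mean plasma membrane intensity − background).

Compare this between fed and starved cultures as a relative measure, since equal detection at both membranes is unproven.

The evidence for seeing all pools together is mainly qualitative, so run controls with individual inhibitors at 100 nM for 30 minutes. GSK-A1 should mostly remove surface signal and raise the index. PI4KIIIβ-IN-10 should remove Golgi signal and lower it. PI-273 should reduce endosomal and some Golgi signal.

Check preservation by imaging weak GFP-P4C expressers live and after staining, using a different probe colour for that control. Strong expression can block staining because the probe only binds unoccupied lipid. Disregard nuclear signal, which is probably nonspecific.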